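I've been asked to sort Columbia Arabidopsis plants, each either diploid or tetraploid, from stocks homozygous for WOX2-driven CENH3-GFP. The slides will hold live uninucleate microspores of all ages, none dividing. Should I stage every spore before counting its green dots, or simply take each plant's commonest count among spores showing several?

Reporter segregation needn't worry me, since the stocks are homozygous.

Mixed ages give me more pause, because a cell's own glow can be mistaken for label. Meiocytes, tetrads and young microspores can carry one autofluorescent dot until the mid-uninucleate stage. Labs disagree, so exact counting calls for checking nontransgenic buds and choosing late uninucleate spores, with WOX2 signal present and one decondensed nucleus.

But to mislead me, that dot would have to bridge the gap between five and ten. It adds only one, and young spores showing it alone won't enter my tally.

I'll take the quicker route and count through nuclei with several dots. A peak near five means a diploid plant, and one near ten means a tetraploid.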